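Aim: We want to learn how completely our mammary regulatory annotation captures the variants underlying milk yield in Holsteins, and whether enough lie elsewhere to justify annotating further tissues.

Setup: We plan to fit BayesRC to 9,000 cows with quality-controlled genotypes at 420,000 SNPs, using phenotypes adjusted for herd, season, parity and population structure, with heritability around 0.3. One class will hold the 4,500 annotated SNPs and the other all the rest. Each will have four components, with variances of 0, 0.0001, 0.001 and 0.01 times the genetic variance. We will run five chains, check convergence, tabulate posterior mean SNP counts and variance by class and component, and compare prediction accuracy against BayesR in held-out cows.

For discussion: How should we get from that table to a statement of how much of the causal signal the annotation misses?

Our unannotated class holds about 99 percent of the SNPs, so even a small inclusion probability there will produce a large count. With 9,000 cows and heritability of 0.3, a SNP in the smallest nonzero component adds only about 0.3 to an expected chi-squared statistic whose null mean is one. We can barely distinguish that from zero, so those counts are likely to lean heavily on the prior. Dividing unannotated counts by the total would not give us the fraction of causal variants missed.

Variance is better constrained, but its allocation is also uncertain. Linkage disequilibrium extends a long way in Holsteins, and most causal variants will not be on our panel. A variant inside a mammary element may be represented by unannotated neighbours, while an annotated SNP may collect signal from a coding variant outside it. The error could run either way, and a large region such as DGAT1 could move the total appreciably.

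Our adjustments address the obvious herd and structure effects, and five chains should expose poor mixing. Agreement among chains cannot validate the allocation, however, because they share the same prior and markers. Nor can the comparison with BayesR, since a good tag predicts nearly as well as the cause. We are fairly sure the table alone cannot measure causal completeness, but we can test how much it says.

We should take the unannotated share of marker variance, calculated from class genetic values in each posterior draw with their covariance reported separately, and calibrate it by simulation on our own genotypes. We would place, say, 10, 50 and 100 percent of causal variance inside the annotation at our heritability, then refit replicate traits. We should hide most simulated causal SNPs from the fit, and include both a diffuse architecture and one with a major locus.

Our statement would then be the range of missed variance compatible with the observed share. If a complete annotation yields tables like ours, we cannot claim a gap. If it clearly does not, we can say that signal lies elsewhere, treating that amount as a ceiling on what further tissues could recover.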